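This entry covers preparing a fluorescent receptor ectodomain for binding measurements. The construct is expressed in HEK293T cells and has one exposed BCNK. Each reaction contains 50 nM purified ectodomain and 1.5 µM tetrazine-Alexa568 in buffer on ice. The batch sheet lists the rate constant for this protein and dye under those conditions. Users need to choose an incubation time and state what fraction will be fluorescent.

Calculate the incubation from ordinary solution kinetics, using f = 1 − exp(−k[dye]t).

1. Note what is in the tube. The equation can fail on living cells, where a short burst and a sluggish second phase leave roughly 20% labeled after five cold minutes at this dose. Pushing harder gains little there, so a brightness-calibrated reference is needed. That shortfall varies among laboratories and should be checked in any cell work. This ectodomain is purified and dissolved, so no cell-surface correction applies.
2. Confirm that dye is in excess. At thirtyfold excess, its concentration stays nearly constant, as the equation requires.
3. Incubate for t = 4.6/(k[dye]), which gives 99% conversion of reactive sites. Use the batch sheet's constant in M⁻¹ s⁻¹ and the molar dye concentration to obtain seconds.
4. Remove free dye by desalting, because it would add background to binding measurements.
5. Record the calculated fraction. For routine confirmation, concentrate enough material to measure dye and protein absorbance, correcting for the dye's contribution at 280 nm.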